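Can preparing a sample erase what you came to measure? Macrophages freed from a dish by long, warm enzyme treatment stain less for the surface protein CD11b, probably because the enzymes cut it along with the cells' attachments.

Likewise, a protein that clusters in mildly heated yeast can be missing when the clusters are spun out of broken cells. It probably falls away during lysis, while standard markers stay put. Both procedures overreach, and sturdy survivors can conceal it.

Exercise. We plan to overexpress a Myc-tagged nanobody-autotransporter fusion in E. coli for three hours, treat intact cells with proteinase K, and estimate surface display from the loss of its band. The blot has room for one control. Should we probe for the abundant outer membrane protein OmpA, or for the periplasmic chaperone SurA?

Solution. This assay also reads a loss, and a control tougher than the target can miss unintended losses. Protease entering a strained envelope is the overreach, internal fusion is the vulnerable protein, and OmpA is the sturdy survivor, possibly because it is anchored. Display would be overestimated.

Choose SurA. With a difficult fusion, about 90% of OmpA can remain while nearly half the SurA goes, so halving the fusion may mean no display. Divide digested by mock-treated signal for both proteins in the same cells. Credit only fusion loss clearly exceeding SurA loss, and confirm it by staining unpermeabilized cells.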